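Anyone monitoring stored algae would assume that a healthy fluorescence ratio means continuing photosynthesis. But that ratio reports only potential efficiency after a rest in darkness. It can persist when electron transport under light is undetectable. Repeating a measurement of readiness never turns it into a measurement of performance.

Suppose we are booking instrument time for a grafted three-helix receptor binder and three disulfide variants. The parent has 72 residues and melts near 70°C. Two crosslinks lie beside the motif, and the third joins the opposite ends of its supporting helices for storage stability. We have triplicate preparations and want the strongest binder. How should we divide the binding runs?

You might save runs by letting evidence of structure answer a question about function. But structure can persist while a finer requirement goes unmet, so it gives too generous a verdict. Our melting curve is the algal ratio, and receptor binding is the work done in the light. If we believe that the parent is already properly arranged, we will skip the storage variant or assign it the parent's KD. We could then underestimate its affinity more than tenfold.

That size is something the algae cannot tell you. A distant, scaffold-only disulfide really can give such a gain and beat those next to the motif, probably by drawing shifted helices into position. We have too little evidence to say how often. So book equal time for all four proteins. First confirm monomers and scout from 5 nM to 50 µM. Then give each its own twofold series around its estimated KD, using all three preparations, and leave room in the booking for slow dissociation.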